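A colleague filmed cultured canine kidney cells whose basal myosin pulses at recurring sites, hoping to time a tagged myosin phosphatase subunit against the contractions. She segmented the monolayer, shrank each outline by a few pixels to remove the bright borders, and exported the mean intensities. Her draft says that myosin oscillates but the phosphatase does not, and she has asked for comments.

That conclusion could be a false negative. In fly follicle cells, phosphatase concentrates at myosin patches with little change in its basal total. If these cells behave similarly, her trimmed masks still combine gains with offsetting losses.

She should center a small box on each cell's brightest medial patch in the time-averaged myosin image, inside its half-maximum contour, and anchor it to the cell. She should then compare bleach-corrected, mean-normalized traces from the box and the full outline. A rhythm found only in the box suggests redistribution. Her claim needs both phosphatase traces to be flat.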